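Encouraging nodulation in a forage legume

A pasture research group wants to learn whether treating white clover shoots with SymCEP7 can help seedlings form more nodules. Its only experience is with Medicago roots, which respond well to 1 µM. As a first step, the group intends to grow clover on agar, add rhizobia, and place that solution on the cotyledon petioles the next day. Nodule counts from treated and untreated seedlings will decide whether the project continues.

This design could discard an active peptide. In Medicago, 1 µM promotes nodulation through roots but reduces and delays it through petioles. There, 100 nM has no detectable effect and 10 pM to 10 nM promotes. The likely reason for the shift is that shoot application avoids the endodermis, which holds back most root-applied peptide. White clover also responds positively to 10 nM on the shoot, but its inhibitory threshold is unknown and must be measured.

Prepare water and tenfold steps from 1 pM to 1 µM, allowing about 24 seedlings each on sloped, nitrogen-free agar. Keep shoots off the medium. Apply 10 µl to the petioles and replenish daily for five days, avoiding runoff.

Begin by inoculation, because the susceptible root zone responds only briefly. Limited Medicago evidence suggests that a day's delay loses the benefit. Any root-treated comparison needs about 48 hours of pretreatment.

Count early and at 14 days, then repeat independently. Test each concentration against water, two-sided, since a single trend would conceal a reversal.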